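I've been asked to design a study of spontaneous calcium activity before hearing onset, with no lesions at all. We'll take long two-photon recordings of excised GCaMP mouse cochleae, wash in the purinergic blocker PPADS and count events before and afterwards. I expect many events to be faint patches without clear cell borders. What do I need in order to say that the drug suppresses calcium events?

I should first record cochleae from about three age-matched, indicator-free pups, using identical settings and event detection, and compare raw fluorescence changes. Young mouse cochlea can brighten spontaneously without indicator, and PPADS reduces that activity too, so fewer patches needn't mean fewer calcium events. Evidence from wholly indicator-free animals is thin, which makes my own check worthwhile.

If their brightening is negligible, I'll count normally. If it's appreciable, I'll record indicator-free tissue both before and during PPADS, and count only events in verified expressing cells that clearly exceed it.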